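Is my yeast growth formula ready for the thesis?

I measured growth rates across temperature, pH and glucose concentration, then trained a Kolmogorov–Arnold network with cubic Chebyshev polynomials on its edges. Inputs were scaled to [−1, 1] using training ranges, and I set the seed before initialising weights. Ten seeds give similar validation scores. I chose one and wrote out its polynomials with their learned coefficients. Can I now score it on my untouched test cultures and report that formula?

Yes, go ahead. Formulas from these networks need extra scrutiny when the edges are B-splines that pykan later replaces with elementary functions. That replacement involves choosing a function and fitting constants for every edge, and it can end very differently on identical reruns, even when the network's score reproduces. People in that position need to repeat the conversion within seeds and measure how closely each equation follows its network.

Your edges were Chebyshev polynomials from the start. Writing them out involves no further selection or fitting, so the formula is the model you trained. There is no conversion to repeat, and your ten seeds already address ordinary training variation.

Keep enough digits in the coefficients, include any transformations between layers, and check once that the written formula matches the network's predictions, as you would to catch any copying error. Then evaluate the test cultures. Report that score with the coefficients, the seed and the validation spread across seeds. Give the scaling ranges too, so that users can clip and flag conditions outside them.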